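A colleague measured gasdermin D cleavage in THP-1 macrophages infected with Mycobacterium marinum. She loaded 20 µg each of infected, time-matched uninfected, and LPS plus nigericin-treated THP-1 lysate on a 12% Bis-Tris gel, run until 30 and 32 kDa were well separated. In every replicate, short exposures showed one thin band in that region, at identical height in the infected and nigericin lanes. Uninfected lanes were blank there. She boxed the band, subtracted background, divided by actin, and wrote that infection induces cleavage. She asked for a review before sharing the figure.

Her analysis is sound. The concern with this kind of experiment is that mycobacteria-infected THP-1 cells can produce two gasdermin D bands at 30–32 kDa, only one of which matches the pore-forming fragment. Evidence for that pattern is limited, but when it occurs, a box around both inflates the measurement. Her well-resolved blot shows a single band aligned with the canonical fragment, so there is no extra signal to exclude.

Each step holds up on review.

1. The comparison lanes were appropriate. LPS plus nigericin generates the canonical fragment in the same cell type, while the time-matched uninfected sample accounts for cleavage caused by culture alone.

2. The separation was adequate. A short run or heavy exposure can merge neighbors, but her gel separated the relevant sizes and her exposures kept the bands thin.

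3. The assignment was clear. The infected and nigericin bands ran at the same height on the same gel. Mixing the lysates in one lane is useful when alignment is doubtful, and hers needs no such check.

4. The densitometry was appropriate. With one band present, subtracting local background and dividing by that lane's background-corrected actin gives the required measurement.

5. The reported quantity was correct. Fold change would be infected band/actin divided by uninfected band/actin. Because her uninfected signal is at background, that calculation would divide by noise. Plotting band/actin for each replicate is the right choice.

6. The conclusion fits the measurement. She claims cleavage, which the blot shows. A claim about pyroptosis would need LDH release or dye uptake after gasdermin D knockout or inhibition, and a link to virulence would need a nonpathogenic species for comparison. She makes neither claim.

She can share the figure with the values she has already calculated.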